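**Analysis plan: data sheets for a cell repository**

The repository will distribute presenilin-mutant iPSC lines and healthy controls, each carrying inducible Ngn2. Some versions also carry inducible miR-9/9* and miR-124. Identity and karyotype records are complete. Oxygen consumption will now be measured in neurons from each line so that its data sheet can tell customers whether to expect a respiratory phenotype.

A label of "normal respiration" based on routine cultures could be false, because antioxidant-rich medium can conceal reduced spare capacity. Our primary analysis will therefore use cultures, controls included, fed B-27 minus antioxidants from day 5. We will compare maximal-to-basal respiration ratios, after subtracting non-mitochondrial consumption, on days 12 and 20. MicroRNA versions may separate by day 12, whereas Ngn2-only versions may need until day 20, so early negatives will be marked inconclusive. Because laboratories disagree, staff will verify medium dependence against complete B-27 wells. Deficits will be labeled as vulnerability under reduced antioxidant support.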